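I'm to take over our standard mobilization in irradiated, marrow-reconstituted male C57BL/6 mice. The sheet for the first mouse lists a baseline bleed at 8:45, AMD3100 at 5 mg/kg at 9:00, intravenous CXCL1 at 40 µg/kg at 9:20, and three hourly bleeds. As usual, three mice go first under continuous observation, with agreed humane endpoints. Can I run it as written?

Two agents in one animal make me pause, since doses that are harmless apart needn't be harmless together. This pair, at these doses, can kill even wild-type mice quickly. Nobody knows why, and labs' results differ, so tolerance wants checking locally.

But that hazard concerns simultaneous injection. My sheet has AMD3100 at 9:00 and CXCL1 at 9:20, which is the tolerated order and gap, in the very kind of mouse known to tolerate it. Our customary first three animals supply the local check.

I have nothing to add, then. I'll follow the sheet and prepare dilutions for a roughly additive rise, about 10 to 14 times baseline.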